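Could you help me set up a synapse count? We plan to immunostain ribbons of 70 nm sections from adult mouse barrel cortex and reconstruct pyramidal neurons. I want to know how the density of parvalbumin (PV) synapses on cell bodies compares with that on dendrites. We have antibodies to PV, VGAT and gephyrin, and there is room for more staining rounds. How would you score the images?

The most important choice is to let a synapse count without gephyrin. With your three antibodies, you would naturally demand all three signals. That discards about a tenth of dendritic PV synapses but a fifth to a third of somatic ones, making the somatic preference look weaker than it is. Here is my plan.

1. Add GAD, synapsin and GABA-A receptor α1 to your panel.
2. Accept a PV bouton when GAD, VGAT and synapsin appear on at least two serial sections, with α1 immediately adjacent on one. Note its gephyrin status separately.
3. Measure coverage, because α1 isn't guaranteed to be complete or more even. Hide both postsynaptic channels and choose about 100 PV/VGAT contacts on pyramidal somata and 100 on pyramidal dendrites.
4. Reveal the channels and tally how often each marker is missing at each location. Repeat with the channels shifted to estimate accidental apposition.

Calculate your densities from the synapses accepted in step 2, and present the coverage figures beside them.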